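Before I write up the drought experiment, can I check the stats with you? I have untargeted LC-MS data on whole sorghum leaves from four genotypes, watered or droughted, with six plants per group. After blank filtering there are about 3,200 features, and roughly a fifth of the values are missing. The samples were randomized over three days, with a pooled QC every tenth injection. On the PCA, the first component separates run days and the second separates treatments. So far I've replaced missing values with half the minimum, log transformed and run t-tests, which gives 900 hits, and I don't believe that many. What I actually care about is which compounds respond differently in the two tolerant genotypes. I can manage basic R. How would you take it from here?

I'd correct the run day effect, then test the genotype by treatment interaction. Your t-tests ask what drought changes, which could well be hundreds of features, but not whether tolerant plants respond differently.

Go back to the unimputed data, since half-minimum filling can create false differences. Reintegrate gaps from the raw files, then keep features found in at least five of six plants in some group. With so few QCs daily, scale each feature to its daily QC median, and drop those with QC variation above 30%. Normalize by probabilistic quotient, take log2 and check that days now overlap on the PCA.

In limma, which tolerates missing values, use model.matrix(~0 + group + day), where group has your eight combinations. Assuming the other two genotypes are sensitive, contrast the mean drought response of the tolerant pair with theirs. Use a 5% Benjamini-Hochberg false discovery rate, and prioritize hits where both tolerant genotypes agree. List features absent from whole groups separately. If nothing survives, report the largest effects as exploratory.

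Group adducts and isotopes before counting compounds, and plot your best candidates by plant. If you extracted by fresh weight, check that hits aren't just water loss. With two genotypes per class, describe the compounds as associated with tolerance.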